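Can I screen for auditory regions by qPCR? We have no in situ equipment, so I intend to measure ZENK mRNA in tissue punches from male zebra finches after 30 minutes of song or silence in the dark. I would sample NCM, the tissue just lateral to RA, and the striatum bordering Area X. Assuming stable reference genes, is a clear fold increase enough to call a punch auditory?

No. Song can make finches hop even with the lights off, and hopping raises ZENK beside the song nuclei, where two of your punches sit. The transcript is the same whichever way you measure it, and reference genes cannot tell you what induced it.

Record both groups on infrared video and classify each bird before running any plates, using one stillness rule throughout. Calculate fold changes from awake, motionless listeners relative to equally motionless controls, and report the movers apart. Call a punch hearing-responsive only if it rises in that still comparison.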